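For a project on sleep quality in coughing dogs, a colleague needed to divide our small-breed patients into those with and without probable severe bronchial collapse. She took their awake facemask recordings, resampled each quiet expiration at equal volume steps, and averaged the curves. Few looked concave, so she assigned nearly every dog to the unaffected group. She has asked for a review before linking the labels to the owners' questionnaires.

These labels could count severely affected dogs as unaffected and blur any difference in sleep. Severe collapse can cause quick emptying followed by lengthy, very slow exhalation, and volume resampling squeezes that phase into the last few points.

Return to the original flow-time and volume-time traces. For five to ten steady breaths, divide the duration of the tail below 25% of peak expiratory flow by total expiratory time. Provisionally flag medians above 0.14, ruling out mask leaks and rests. Verify labels by blinded bronchoscopy before analyzing the questionnaires, since unflagged dogs may also have collapse.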